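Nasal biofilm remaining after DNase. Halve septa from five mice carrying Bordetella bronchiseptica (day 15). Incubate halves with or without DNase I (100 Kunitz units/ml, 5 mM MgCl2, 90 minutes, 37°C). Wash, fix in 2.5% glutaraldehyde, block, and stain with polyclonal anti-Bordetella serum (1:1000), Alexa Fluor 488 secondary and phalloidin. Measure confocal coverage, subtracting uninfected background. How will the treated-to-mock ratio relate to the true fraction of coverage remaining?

Let's write the measurement as treated signal minus background, divided by mock signal minus background. For that to track true coverage, a patch of bacteria must be about equally detectable in both halves.

Could DNase leave bacteria attached but invisible? We are using a polyclonal serum that recognises many surface proteins and lipopolysaccharide, none of which DNase digests. Trace protease might trim some epitopes, but it would have to remove most of the antibody binding to push a bright patch below threshold. That is implausible in 90 minutes with a reasonably pure enzyme. The opposite effect, better antibody access once matrix DNA is gone, could brighten the interior of a cluster. We are measuring covered area, though, and a cluster labelled on its surface already counts.

Next we have glutaraldehyde, which at 2.5% makes tissue fluoresce in the green channel and can mask some epitopes. Both halves receive the same fixation after digestion, so any proportional loss of staining should largely cancel. Added background does not cancel in a ratio, but we are subtracting it using uninfected tissue. Provided that this tissue is processed identically and the bacteria stand clear of it, the residual error should be small, mattering mainly when hardly any biofilm remains.

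Finally, DNase I binds actin and could alter phalloidin staining in damaged cells. Phalloidin is only our tissue counterstain, however, and the bacterial signal comes from the antibody.

So we should expect the treated-to-mock ratio to approximate the true fraction of coverage remaining, with scatter from patchy colonisation between halves but no large systematic bias. A ratio of 0.3 would mean that roughly 30% of the coverage remains relative to mock. That describes area, and need not equal the fraction of biofilm volume or viable cells.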